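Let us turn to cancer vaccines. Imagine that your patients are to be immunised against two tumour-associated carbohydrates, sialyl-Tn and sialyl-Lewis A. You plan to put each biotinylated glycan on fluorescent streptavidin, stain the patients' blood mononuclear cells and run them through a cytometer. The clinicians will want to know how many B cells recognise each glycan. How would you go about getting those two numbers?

You will be tempted to label each glycan in two colours and count the double-positives. But both glycans carry sialic acid, and cells have receptors for that, the Siglecs. A cell holding your probe through one of those would take up both colours too. With group B Streptococcus polysaccharide multimers, human blood B cells do bind several serotypes, and Siglec-9 is part of the reason. Your glycans may behave differently, so you check.

Above all, use two separate colour pairs, and count a cell only when it has one whole pair and nothing from the other. Tabulate cells that bind both glycans separately.

Then take one Fc-blocked, surface-stained sample and make three tubes. Before the probes go in, one gets buffer, one gets isotype control at 10 µg/mL, and one gets anti-Siglec-9 at 10 µg/mL. Watch both the dual binders and your single-glycan counts, because the gate may already be doing all that the block would. If anti-Siglec-9 reduces binding and the isotype doesn't, include it. Otherwise leave it out and proceed with the strict gate.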